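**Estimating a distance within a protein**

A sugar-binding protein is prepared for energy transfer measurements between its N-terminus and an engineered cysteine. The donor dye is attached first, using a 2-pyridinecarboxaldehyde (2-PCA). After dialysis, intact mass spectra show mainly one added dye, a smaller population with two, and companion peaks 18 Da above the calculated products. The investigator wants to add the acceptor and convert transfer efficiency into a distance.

The second dye that survives dialysis, together with the heavier companion peaks, points to attachment outside the N-terminus. Even molecules with one donor may carry it elsewhere, so their transfer efficiency could describe the wrong distance. Removing lysines is no guarantee, since 2-PCAs can form durable adducts at other, still unidentified sites. Evidence on their frequency is thin.

Settle the donor's position first. Because the outcome depends on both protein and reagent, treat small portions of this protein with several 2-PCAs and another class, such as a triazolecarbaldehyde. Compare spectra before and after dialysis for 24 hours at 4 °C. Single-label yield is the one-label intensity divided by the summed intensities, including unlabeled protein. Wherever double labeling persists, reject the reagent or map the one-label fraction by digestion and tandem mass spectrometry.

Next, measure retention during continued dialysis over the intended storage and measurement period. Two days in the cold may remove nothing or over half the label. Select the reagent leaving the most single terminal label, verify it with the actual dye, and only then calculate distances.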